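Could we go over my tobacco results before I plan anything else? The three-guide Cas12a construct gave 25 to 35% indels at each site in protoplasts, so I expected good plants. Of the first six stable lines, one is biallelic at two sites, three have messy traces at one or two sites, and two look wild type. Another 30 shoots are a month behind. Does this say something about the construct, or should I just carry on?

Carry on. Four of six lines show signs of editing and one is already biallelic at two sites, which is a reasonable return from 25 to 35% in protoplasts. Stable lines vary widely with insertion site and expression, and six are too few to judge how often you'll get a triple.

While the other shoots catch up, I'd do the following:

- Resolve the messy traces. They usually mean heterozygous, biallelic or chimeric edits, so some may be better than they look. Use a deconvolution tool that handles Cas12a, such as DECODR, with a wild-type trace, or run amplicon sequencing.
- Check that wild-type DNA reads cleanly with the same primers. If this is Nicotiana tabacum, co-amplified homeologs can give mixed traces, and a full knockout may require four alleles per gene.
- Test the two unedited lines for the nuclease gene, and discard them if they are selection escapes.
- Grow the remaining shoots at about 28°C if they tolerate it, since Cas12a is less active at 22 to 25°C.

Genotype the next 30 at all three sites, sampling two separate leaves from promising plants to catch chimeras. Tally the results by guide. I'd only revisit the construct if one site stays unedited in lines where the other two are well edited, in which case I'd replace that guide, or if most confirmed transgenics have no edits, in which case I'd check nuclease expression.

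Keep the double biallelic line, confirm that its alleles are frameshifts, and take it to seed. If no triple turns up, you can regenerate shoots from its leaves at 28°C, screen T1 plants that retain Cas12a, or cross it to a line edited at the third site. Confirm the final genotype in transgene-free progeny, where ongoing editing can't confuse the result.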